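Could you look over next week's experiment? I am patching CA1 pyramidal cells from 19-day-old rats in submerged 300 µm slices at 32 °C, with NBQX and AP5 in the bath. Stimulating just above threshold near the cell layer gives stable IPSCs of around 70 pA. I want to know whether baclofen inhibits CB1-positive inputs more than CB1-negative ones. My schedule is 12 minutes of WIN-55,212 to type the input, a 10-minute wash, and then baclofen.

That schedule could misstate baclofen's effect specifically at CB1-positive inputs, because lipophilic WIN would still be suppressing them. Typing needs no plateau, so shorten the exposure.

Perfuse at 10-12 ml/min and deliver 1 µM WIN for only 2 minutes. Look for a drop of roughly 40% in averaged sweeps, counting failures. Wash for about five minutes, omitting any antagonist, which would occupy the receptors. Apply 10 µM baclofen only after a stable return to baseline; otherwise, wash longer or abandon the recording. This recovery has had little testing, so confirm it in every cell.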